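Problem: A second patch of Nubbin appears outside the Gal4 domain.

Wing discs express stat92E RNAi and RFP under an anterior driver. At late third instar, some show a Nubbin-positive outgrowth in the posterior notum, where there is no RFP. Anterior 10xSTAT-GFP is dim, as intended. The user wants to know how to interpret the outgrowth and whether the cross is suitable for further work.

Likely cause: The knockdown is stimulating untargeted cells. Without Stat92E, anterior cells fail to restrict upd expression. The secreted ligand drives posterior JAK/STAT above its usual level, which can redirect notum towards wing.

Diagnosis: Image driver-only discs alongside the affected ones, matching age and settings. Divide background-corrected GFP in each compartment by the corresponding control value. Look for a posterior value above one, although no standard fold increase is known. A ratio within one disc cannot reveal this, because its denominator has risen. Confirm by in situ hybridization that anterior upd is strong and has failed to resolve into hinge spots, and check for reduced mirror near the outgrowth.

Remedy: For inhibition confined to the anterior, replace the hairpin with dominant-negative Dome. This truncated receptor captures Upd as it blocks signalling, though inhibition may be weaker. Switching to dome RNAi alone will still let ligand escape. To test the explanation, compare dome RNAi with and without the trap, using a hairpin against the intracellular region that the trap lacks. The trap should prevent the outgrowths.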